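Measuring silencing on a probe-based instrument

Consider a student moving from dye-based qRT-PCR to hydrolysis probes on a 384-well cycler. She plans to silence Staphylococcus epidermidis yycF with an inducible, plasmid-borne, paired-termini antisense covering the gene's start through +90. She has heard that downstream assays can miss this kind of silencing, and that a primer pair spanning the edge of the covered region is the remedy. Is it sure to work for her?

For excluding the construct from the measurement, yes. With primers at +20 to +40 and +140 to +160, neither antisense nor plasmid can amplify exponentially, since both lack the outer site. Probe chemistry does not change this.

Such a pair also detects the local drop. With this kind of construct, yycF signal can fall roughly a hundredfold at the binding site while hardly moving downstream. Laboratories do not all see that pattern, so she should run a downstream assay alongside.

For each position, she calculates the remaining signal as 2^(−ΔΔCt), where ΔΔCt is target-minus-reference Ct in induced cells minus that in uninduced cells. Early and late samples are needed because the drop can fade within hours.

What the pair cannot guarantee is a true measure of RNA loss, as a low reading may come from a severed transcript or from an intact one whose bound antisense hinders the assay. She should therefore combine induced and uninduced RNA 1:1 before reverse transcription. A result well below their linear average indicates interference.

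She should adopt the boundary pair as her primary assay, and turn to protein or activity if the mixture reads low or neither position falls.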